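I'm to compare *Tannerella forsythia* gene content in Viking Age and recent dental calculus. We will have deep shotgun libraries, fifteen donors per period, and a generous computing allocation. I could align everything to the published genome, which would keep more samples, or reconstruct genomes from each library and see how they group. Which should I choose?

Computing cost is the obvious objection to reconstruction, but our allocation covers it. More serious is that alignment leaves open who gets counted. If the membership drifts between periods, I'll report the drift as change in one population. Ocean sites sampled from ships can cool while their region warms, possibly because the routes move into colder water.

Here my older samples could stray into another species, and keeping more of them wouldn't help. *Candidatus* Tannerella abscondita often turns up in ancient calculus and aligns to *T. forsythia*, minus prtH and forsylisin. It would persuade me that virulence arrived after the Vikings.

I'll take the second way, keeping bins at least 50% complete and under 10% contaminated. I'll cluster them with genus-wide genomes at 95% average nucleotide identity and check the phylogeny. Alignment follows, against each species' own representative, to confirm any genes that seem absent.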